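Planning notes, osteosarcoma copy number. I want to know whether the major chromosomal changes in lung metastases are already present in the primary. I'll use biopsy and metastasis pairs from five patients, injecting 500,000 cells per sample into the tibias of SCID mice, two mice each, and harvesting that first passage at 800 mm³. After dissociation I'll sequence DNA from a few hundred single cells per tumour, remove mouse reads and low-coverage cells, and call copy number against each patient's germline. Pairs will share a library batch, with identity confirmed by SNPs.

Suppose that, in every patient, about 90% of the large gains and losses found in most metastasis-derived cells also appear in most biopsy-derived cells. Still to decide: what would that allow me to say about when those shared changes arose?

Many matching gains and losses in two samples from one patient are most simply explained by inheritance from a common ancestral cell. Calling against the germline establishes that they are somatic.

Could growth in mice produce the match? Engraftment may favour certain clones, so their frequencies need not equal those in the patient. But selection only enriches what was there, and the biopsy and metastasis are grown in separate animals. To mislead me about timing, both would have to acquire most of the same large changes independently within one passage, and do so for all five patients. An occasional recurrent gain could converge, but most of a complex profile would not. Selection might affect how common a clone looks, or explain some of the unshared 10%, without undermining the shared ancestry.

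I can conclude that the shared changes were already present in the primary and arose before the metastatic lineage diverged. Most of the major chromosomal changes in these metastases therefore predate spread to the lung, although the comparison does not say by how long.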